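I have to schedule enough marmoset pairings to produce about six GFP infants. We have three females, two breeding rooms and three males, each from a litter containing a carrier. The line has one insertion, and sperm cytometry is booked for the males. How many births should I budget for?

My arithmetic would rest on a gene's product standing in for the gene. Products can persist where their template is absent. Some nuclear RNAs, for instance, form spots well away from their genes, perhaps after migrating, and so misplace them.

My males may harbour their siblings' blood cells, which might pass protein to sperm, though that is speculation. I could allot a year's breeding to a male with nothing to transmit.

The evidence is slight, but even well-gated sperm from a non-carrier can read about one-third positive without detectable transgene DNA. First I'll schedule PCR on sperm and on skin fibroblasts, frozen, thawed and recultured for at least five days to deplete blood cells. With doubly positive hemizygous males and wild-type mates, I can expect 50% transmission and budget for roughly twelve infants to get six carriers, though I may need far more if they must glow, since an inherited transgene can be silenced.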